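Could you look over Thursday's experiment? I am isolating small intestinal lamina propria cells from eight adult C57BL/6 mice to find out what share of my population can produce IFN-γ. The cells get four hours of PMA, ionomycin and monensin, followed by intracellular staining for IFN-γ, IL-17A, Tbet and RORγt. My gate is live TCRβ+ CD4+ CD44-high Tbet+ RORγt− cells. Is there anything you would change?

A quick PMA/ionomycin readout would mislabel capable cells as nonproducers if you were counting this tissue's RORγt+ γδ T cells. Their IFN-γ is revealed by 3 hours of IL-23 priming, which works better than IL-12. Your gate, however, selects conventional RORγt− αβ Th1 cells, which respond well to PMA and ionomycin directly.

Go ahead with your four-hour stimulation as written. Include a monensin-only well for every mouse, measure the IFN-γ+ percentage within your gate in both wells, and report the stimulated value minus that background.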